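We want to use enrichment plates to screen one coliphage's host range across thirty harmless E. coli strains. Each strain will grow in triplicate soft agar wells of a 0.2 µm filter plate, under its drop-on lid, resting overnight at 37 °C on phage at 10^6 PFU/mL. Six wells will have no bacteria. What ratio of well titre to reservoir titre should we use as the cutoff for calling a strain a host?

A cutoff presumes that the vessels behave properly and only the biology varies. Yours are very small, open to the air at their rims, and dependent on a membrane for any replacement water. Wherever that is so, the contents can dwindle in spite of the liquid next door, and the readout may reflect the state of the vessel.

The drop-on lid puts your screen in that position. Wells under loose covers lose liquid, probably as vapour, by draining into the reservoir, or both. With a model coliphage, soft agar then yields nothing even on a susceptible host. I suspect that yours would behave similarly, making its host range look too narrow at any cutoff. Normalising to the bacteria-free wells won't rescue it, because they shrink too.

Seal all the wells with adhesive PCR film before you calibrate anything. Phage reaches closed wells without an evaporative pull, and restricted air doesn't prevent amplification. Secure the film around each rim, leave the membranes unpressed, and incubate in a covered tray with its joint wrapped in Parafilm. Start with a known host alongside bacteria-free wells, which should give ratios well above one and near one respectively. Set your cutoff above the scatter of the bacteria-free wells, and apply it only to wells whose seal has preserved their starting volume.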